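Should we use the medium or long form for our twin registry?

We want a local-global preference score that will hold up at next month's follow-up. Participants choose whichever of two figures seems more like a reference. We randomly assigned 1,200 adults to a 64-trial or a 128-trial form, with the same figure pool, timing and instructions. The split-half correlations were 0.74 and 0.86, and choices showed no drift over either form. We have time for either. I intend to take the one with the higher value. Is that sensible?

Both forms are the same undirected task at different lengths, so the preference beneath them should be equally stable. Take the long form.

Split-halves can misorder retest performance when stability differs, as when an internally consistent but changeable directed-letter score competes with a steadier matching score. They are also shaky when trials and participants are few. Neither applies here.

Correct as usual with 2h/(1+h), giving 0.85 and 0.92. If those reliabilities hold at follow-up, each is multiplied by the same stability to give its expected retest correlation, so the long form stays ahead.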